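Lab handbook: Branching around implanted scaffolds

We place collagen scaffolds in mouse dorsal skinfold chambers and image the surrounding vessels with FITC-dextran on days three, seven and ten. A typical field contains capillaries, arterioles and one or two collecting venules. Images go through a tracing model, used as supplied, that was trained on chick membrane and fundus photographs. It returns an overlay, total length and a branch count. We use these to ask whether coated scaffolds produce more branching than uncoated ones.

Inspect the widest vessels before accepting any count. The model can trace one venule as a dense network, giving up to roughly ten times the manual count. The false links are short, so length and the overall overlay can still look right.

1. **Write down which vessels count.** If the software includes capillaries and you exclude them, you are measuring different things.
2. **Select pilot regions from both groups and every day.** Include the widest vessels, where false meshes are likeliest, and a fine-vessel region for comparison.
3. **Have one person mark junctions before seeing overlays.** People use different thresholds, and the overlay can sway them.
4. **Follow every wide vessel at high zoom.** Spend most of your effort here. There should be one centerline, with junctions only where real branches leave. Loops, parallel tracks and cross-links within the lumen are false.
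5. **Confirm one marker per fork.** Repeated markers inflate counts even at real junctions.
6. **Look for traced artifacts, then missed branches.** Tally all four error types separately, because additions and misses can cancel.
7. **Compare identical regions.** For branches and length separately, calculate automated/manual and plot manual minus automated against their mean. A downward trend shows that the excess grows with the count, so subtracting a constant will fail.
8. **Decide what to report.** A ratio that is stable across groups may permit relative comparisons, but a coating that widens vessels could mimic branching. If false junctions are common or differ between groups, trace manually (about twelve minutes per image), retrain, or use length after validating it.

Identical reruns show only that the software is deterministic. Merging markers or filtering junctions inside wide vessels is untested and needs checking on fresh images. Evidence for the tenfold figure is thin, and capillary exclusion may explain part of it, so never use it as a correction factor. Repeat these steps for each new image type.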